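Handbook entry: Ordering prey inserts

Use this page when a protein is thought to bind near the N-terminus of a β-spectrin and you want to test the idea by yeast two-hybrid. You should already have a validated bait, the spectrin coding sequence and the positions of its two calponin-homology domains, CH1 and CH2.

1. Start one insert after the first helix of CH2 and continue through the first spectrin repeat. This helix can suppress binding, so removing only CH1 may leave a strong interaction barely visible.
2. Order the same insert with the helix restored, to test inhibition and cover partners requiring intact CH2.
3. Compare both over 0–200 mM 3-aminotriazole, including low doses, because plates without it can hide differences.
4. Verify expression, then test bait point mutants and equivalently shortened paralogues, since a cut domain may be unstable or sticky.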